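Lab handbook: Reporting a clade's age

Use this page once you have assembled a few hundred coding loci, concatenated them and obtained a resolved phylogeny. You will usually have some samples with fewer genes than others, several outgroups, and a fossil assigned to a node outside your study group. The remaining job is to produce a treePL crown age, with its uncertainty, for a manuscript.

The lone, external calibration leaves your age dependent on relative branch lengths, which processing can alter substantially without changing topology.

1. Align two ways, one codon-aware, because bootstraps inherit their alignment's errors.
2. Apply three sample-completeness cutoffs to each, because patchy samples can distort lengths. Protect taxa defining the crown and calibrated nodes.
3. Refit branches, cross-validate smoothing and date bootstraps for every version under the same calibration, so differences reflect processing.
4. Headline the spread as a sensitivity range, since it can dwarf any single interval. How often it does is poorly known, so check each dataset.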